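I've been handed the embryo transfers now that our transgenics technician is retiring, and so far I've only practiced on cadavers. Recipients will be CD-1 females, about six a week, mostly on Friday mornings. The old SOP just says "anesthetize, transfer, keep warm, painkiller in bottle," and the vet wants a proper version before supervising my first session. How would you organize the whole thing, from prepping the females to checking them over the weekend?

I'd use this schedule and replace the bottle painkiller with injections, because mice drink little after surgery. Especially avoid meloxicam in water: mice clear it quickly and drink mostly at night, leaving daytime gaps, and several days at high doses can injure the gut. Agree the doses with your vet.

- On Thursday, pair 12 to 15 females in proestrus or estrus, ideally 25 to 35 g, with proven vasectomized males. Check plugs early Friday for 0.5-day oviduct recipients. For uterine blastocyst transfers, pair on Tuesday.
- About 30 minutes before surgery, weigh and give carprofen 5 mg/kg and buprenorphine 0.1 mg/kg subcutaneously. Meloxicam 5 mg/kg can replace carprofen for short-term cover, but may last only about six hours.
- Induce with 3 to 4% isoflurane and maintain at 1.5 to 2%, with eye ointment and a 37 °C pad. Ketamine/xylazine at 100/10 mg/kg intraperitoneally makes repositioning easier but slows recovery.
- Clip, disinfect, check toe pinch and aseptically transfer 15 to 20 embryos. Suture the body wall, clip the skin and give 0.5 mL warm saline subcutaneously.
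- Keep females warm until walking, then house in pairs with moist food. Recheck after four to six hours and repeat buprenorphine. Repeat carprofen that evening.
- On Saturday and Sunday, have a named person check weight, wound, behavior and pain relief, and repeat carprofen every 12 hours through Sunday morning. Call the vet for open wounds, persistent hunching or over 10% weight loss, and agree humane endpoints beforehand.

Remove clips at 7 to 10 days. For your first session, use unmanipulated embryos so that pregnancy rates reflect your technique.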